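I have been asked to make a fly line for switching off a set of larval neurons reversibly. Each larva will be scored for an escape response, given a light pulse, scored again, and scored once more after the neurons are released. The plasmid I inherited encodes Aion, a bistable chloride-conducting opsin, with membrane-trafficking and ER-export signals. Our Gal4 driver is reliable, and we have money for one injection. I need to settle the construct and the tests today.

My reflex is to use 20×UAS, but those signals already get more of the protein to the surface, so I need less of it. At that strength, this version of Aion can impair larval nociception before any activating light. That would spoil my first score and leave less response to suppress.

1. I will clone into 5×UAS pUAST-attB, which can give ample silencing, and insert at attP2. I will omit Syn21 as a precaution. If a second injection becomes possible, I will put 20×UAS at the same site for comparison.

2. I will skip Kv2.1 soma targeting, since its benefit in rat neurons cannot be assumed in larvae.

3. Before any illumination, I will compare dark-reared, retinal-fed larvae with both parental controls and no-retinal siblings. A good light effect cannot replace this test, because impaired animals can still be inhibited. If the baseline is off, I will exclude light leaks and then lower expression. I will raise expression only if the baseline is normal and silencing is inadequate.

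4. I will give 460 nm at 0.08 mW/cm² for 30 seconds. Dim light is enough because slowly closing channels accumulate in the open state. For the reset I will use 595 nm at 7 mW/cm².

5. I will check duration and reversal in separate animals. The open fraction falls roughly as exp(−t/τ), with τ near 15 minutes, but I must measure how long the behavioural effect lasts.

I will accept the line if it matches controls beforehand, responds clearly less throughout my interval, and recovers after an immediate reset. Some response will probably remain during silencing.

The warning rests on one opsin in one circuit, its mechanism is unknown, and the vectors differ in more than UAS number. My own baseline test will decide whether this starting point suits these cells.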